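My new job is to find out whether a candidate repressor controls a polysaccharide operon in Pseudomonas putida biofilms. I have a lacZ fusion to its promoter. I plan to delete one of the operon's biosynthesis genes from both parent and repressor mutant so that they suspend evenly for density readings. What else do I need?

I need the matrix-producing pair too, because that shared deletion might alter my answer. In static Vibrio fischeri cultures, LitR's roughly twofold effect on a sypA reporter without sypQ nearly disappears with sypQ present. I don't know whether Pseudomonas does likewise.

I'll compare mutant-to-parent ratios in both backgrounds. Although the remedy is unvalidated, I'll harvest entire cultures, including attached growth, confirm lysis microscopically and express activity per unit protein. If clear signals give matching ratios, I'll keep the dispersed strains. If the ratios differ, my biofilm conclusion will come from the fully lysed matrix producers.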